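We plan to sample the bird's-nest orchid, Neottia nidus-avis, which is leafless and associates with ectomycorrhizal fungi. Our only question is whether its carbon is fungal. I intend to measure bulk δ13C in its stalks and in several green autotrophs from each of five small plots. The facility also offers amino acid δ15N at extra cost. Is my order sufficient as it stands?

Yes, it is. Trouble arises with these orchids when trophic position is calculated from glutamic acid and phenylalanine, since their shared 15N enrichment cancels and the plant appears autotrophic. You are asking only about carbon, and bulk δ13C answers that clearly for a fully fungus-fed plant with ectomycorrhizal partners. Amino acid nitrogen would add work without demonstrating carbon transfer. Subtract each plot's mean autotroph δ13C from the orchid's value, and look for enrichment well outside the variation among those references. Place the bulk order as planned.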